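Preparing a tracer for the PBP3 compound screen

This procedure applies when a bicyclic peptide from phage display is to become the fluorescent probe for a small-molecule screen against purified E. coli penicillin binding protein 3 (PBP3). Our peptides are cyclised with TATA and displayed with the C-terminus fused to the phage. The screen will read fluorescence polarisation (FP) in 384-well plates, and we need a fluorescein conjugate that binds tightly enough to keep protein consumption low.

1. Order two conjugates, one with N-terminal and one with C-terminal fluorescein, and keep some peptide unlabelled. The phage-fused end seems safe, but dye there can make binding look at least a hundredfold weaker than dye at the other end. This is known for just one PBP3 peptide, so neither end can be presumed better for yours.
2. Titrate PBP3 against both conjugates on one plate, matching tracer concentration, buffer and incubation time, and fit each dissociation constant. This comparison matters most, because one extra synthesis lets you choose without knowing why they differ.
3. If both look weak, measure the unlabelled peptide by surface plasmon resonance (SPR), since conjugates alone cannot tell you whether the peptide is at fault. Heed only large gaps, as the methods and often their conditions differ.
4. If SPR also shows weak binding, drop the hit, because the dye is not the explanation. If it shows much tighter binding, keep the hit and redesign the label.
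5. Take the tighter conjugate into the screen once a known binder displaces it dose-dependently, which shows that competition works.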